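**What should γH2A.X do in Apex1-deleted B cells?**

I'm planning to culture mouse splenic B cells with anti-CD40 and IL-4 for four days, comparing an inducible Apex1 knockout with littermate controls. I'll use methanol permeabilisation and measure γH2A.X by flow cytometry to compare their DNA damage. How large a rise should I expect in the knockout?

**Best answer**

Notice that the cells have to produce your marker, using processes your mutation may affect. When a mutation has a separate path to a reporter, the reading mixes two effects. In Vibrio, losing efflux pumps raises an iron-starvation reporter through an envelope stress pathway, mimicking a shortage that other iron genes don't show.

Your separate path would be less incision and less proliferation. γH2A.X responds to breaks and troubled forks, whereas an uncut abasic site leaves the strand continuous. The stain might therefore understate damage, even making your knockout look healthier.

So don't count on any rise. In mouse CD4+ T cells, healthy proliferation brings strong staining, and Apex1 deletion can reduce it while increasing abasic sites and apoptosis. The mechanism is unsettled and other groups' findings are mixed. For B cells, controls above knockouts is just a possibility to check.

Use γH2A.X to describe replication and repair signalling. Run resting and activated controls, and compare genotypes at matched division number and DNA content. If a gap vanishes there, reduced cycling probably explains it. For damage itself, assay abasic sites in sorted live cells with an aldehyde-reactive probe, and measure death with cleaved caspase-3.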